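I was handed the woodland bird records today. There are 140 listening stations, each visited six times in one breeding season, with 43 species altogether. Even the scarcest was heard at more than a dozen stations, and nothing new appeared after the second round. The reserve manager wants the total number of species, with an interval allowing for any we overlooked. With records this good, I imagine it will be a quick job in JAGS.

On reflection, completeness could make this awkward. In a data-augmented occupancy model with a Beta(0.001, 1) inclusion prior, inclusion indicators can barely move when almost nothing was missed, pushing richness R-hat above 1.5, even to infinity. Longer runs may not help.

I'll average [1 − ψ(1 − (1 − p)^6)]^140 over pilot distributions of occupancy ψ and detection p. If that missed fraction is tiny, I'll vary the initial indicators, diagnose hyperparameters separately and inspect each richness trace. Chains frozen at 43 could look precise, so I'll report any persistent sticking.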